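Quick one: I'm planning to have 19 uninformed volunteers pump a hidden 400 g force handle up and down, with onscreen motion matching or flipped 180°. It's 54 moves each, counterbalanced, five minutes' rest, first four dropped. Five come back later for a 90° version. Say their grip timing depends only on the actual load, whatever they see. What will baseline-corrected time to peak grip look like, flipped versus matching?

It should look essentially the same in both conditions. Flipping the display leaves the handle's weight and inertia unchanged, so for comparable movements the load peaks at the same point, and grip will peak at or close to it.

Practice could create a difference if one condition consistently benefited from more of it, which makes the five returning volunteers worth a thought. But their 90° session comes after the matching and flipped data are collected, so it cannot affect this comparison. Within the main session, counterbalancing spreads practice and fatigue across both conditions, while the rest and the four dropped moves reduce settling effects. And if timing depends only on load, there is no visually driven timing adjustment to carry over.

So expect overlapping traces across the 50 retained moves, with a flipped-minus-matching difference of about zero, give or take noise. If the baseline is each person's normal grip timing relative to load, both corrected traces should also sit near zero.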